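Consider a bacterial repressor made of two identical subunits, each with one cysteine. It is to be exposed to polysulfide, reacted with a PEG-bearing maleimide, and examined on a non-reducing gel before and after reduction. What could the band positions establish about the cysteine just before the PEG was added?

One would ordinarily reason backward from reducible PEG attachment to a persulfide. But reduction tests only the finished adduct. That product could come from a persulfide capped before it crosslinks in gel preparation, a sulfur bridge broken during labeling, or a disulfide opened by remaining polysulfide, and the shift favours none of these. Indeed, such a protein can run entirely as dimer without label and as PEGylated monomer with it.

It follows that an unlabeled aliquot must run alongside. If it reveals a dimer that labeling removes, take the adduct as evidence of added sulfur without naming its precursor.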